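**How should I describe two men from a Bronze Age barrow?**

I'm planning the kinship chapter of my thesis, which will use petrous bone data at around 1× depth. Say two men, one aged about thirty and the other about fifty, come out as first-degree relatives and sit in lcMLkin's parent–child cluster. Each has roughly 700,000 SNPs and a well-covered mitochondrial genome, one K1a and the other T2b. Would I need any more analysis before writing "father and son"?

**Best answer:** No, that would be enough.

There is a real trap nearby. With ancient genomes of middling quality, lcMLkin can put a parent and child in with the full siblings, even when both have plenty of SNPs and the rest of the plot looks tidy. If you had a sibling call, and nothing in the skeletons or uniparental markers to separate the alternatives, I would tell you to look at how the shared DNA is distributed along the chromosomes before fixing generations.

But look at K1a and T2b. Those are clearly different maternal lineages, so these men had different mothers and cannot be full brothers. A father does not pass on his mitochondria, which makes such a difference entirely ordinary between him and his son. Your call therefore has support that is independent of the clustering, and the only competing first-degree relationship is excluded.

Just don't assume the fifty-year-old is the father, as they may have died decades apart. Write "father and son", and cite the lcMLkin result together with the two haplogroups.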